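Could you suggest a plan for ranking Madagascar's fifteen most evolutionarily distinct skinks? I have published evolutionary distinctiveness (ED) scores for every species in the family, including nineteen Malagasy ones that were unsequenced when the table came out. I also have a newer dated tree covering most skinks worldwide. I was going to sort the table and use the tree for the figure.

Recalculate before ranking, because those nineteen scores were probably imputed. Genus means tend to inflate ED and sharing relatives' ED deflates it, while tree-derived scores may be sound.

Fix your worldwide tree's topology, constrain missing skinks to their genera, and sample complete dated trees with PASTIS and MrBayes. On each, calculate ED = Σ(branch length/descendant species) from root to tip. Rank by median, and only then filter to Madagascar.

Results elsewhere conflict, even for hybrid imputation, so check by plotting old against new scores with the nineteen highlighted.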